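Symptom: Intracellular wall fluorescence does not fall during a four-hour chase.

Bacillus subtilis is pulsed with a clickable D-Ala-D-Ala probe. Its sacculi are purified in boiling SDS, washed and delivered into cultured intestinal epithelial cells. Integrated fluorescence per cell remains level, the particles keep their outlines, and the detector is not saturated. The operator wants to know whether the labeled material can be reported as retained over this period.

Rejecting this curve as an artifact would discard a sound result. Flat signals mislead when living bacteria rebuild their walls with leftover probe, and exposing that requires reversibly blocking synthesis. Here, boiling SDS has left purified walls with no working synthetic machinery, so lost label cannot be replaced.

**Action:** Use the ordinary chase without an inhibitor. Subtract background, divide each time point's fluorescence per cell by the starting value, and report the fraction retained with its uncertainty. Extend sampling if you need a half-life.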